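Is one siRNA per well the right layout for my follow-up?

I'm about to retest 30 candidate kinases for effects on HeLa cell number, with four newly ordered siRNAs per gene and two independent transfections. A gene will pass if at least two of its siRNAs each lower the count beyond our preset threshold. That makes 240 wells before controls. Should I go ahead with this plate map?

Yes, your map fits your pass rule. You need to count how many sequences produce the phenotype on their own, and that takes a separate reading for each.

The question of saving wells comes up in primary screens, where four readings would just be averaged to rank a gene. There, mixing the four can give a comparable ranking in a quarter of the space, with success varying by lab. In your experiment, a low count from a mixture could come from one active sequence or from all four, so you couldn't apply the rule.

Put non-targeting controls and a positive control for cell loss on each plate, and keep the siRNA concentration equal across wells. Normalize to the non-targeting wells, since many of your selected genes may reduce the count. Average the two transfections for each sequence and compare that value with your threshold. The same siRNA scoring twice still counts as one sequence.

Report all four values for every kinase, and advance the genes for which two or more pass.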